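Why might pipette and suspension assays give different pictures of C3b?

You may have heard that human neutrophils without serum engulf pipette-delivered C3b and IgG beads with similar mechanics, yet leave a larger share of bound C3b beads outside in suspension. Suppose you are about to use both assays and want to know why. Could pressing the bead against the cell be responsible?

The usual approach is to compare each assay under its own protocol and blame the delivery, but that changes many things together. Longer, firmer contact is one possible cause, alongside coating dose and other conditions, and the readouts may not conflict at all.

1. Use the same coated beads in both assays, with opsonin densities matched. Dose needs controlling because the pipette behavior holds for coating at 100 µg/mL C3b and the suspension behavior at 1 µg/mL.
2. Keep cells, medium, temperature and time identical, so that none can account for a difference.
3. By pipette, count engulfments per bound bead, including beads that never enter. Speed and tension do not give this frequency.
4. In suspension, use the beads' fluorescent oligonucleotide label, added beforehand, to obtain the equivalent score. Split chilled samples between complementary quencher and buffer, then divide quenched by unquenched background-subtracted mean cell fluorescence. Only internal beads escape quenching.
5. Compare within donors. If the gap between coatings vanishes only by pipette, investigate delivery and handling. If it persists in both, accept that pipette counts preserve the ranking.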